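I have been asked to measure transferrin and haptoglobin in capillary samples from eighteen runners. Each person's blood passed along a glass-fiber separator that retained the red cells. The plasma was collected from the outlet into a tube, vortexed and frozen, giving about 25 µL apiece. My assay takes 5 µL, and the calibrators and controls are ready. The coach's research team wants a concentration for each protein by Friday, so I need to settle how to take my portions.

Does it matter which portion I take? It would if the plasma had dried in the glass fiber, because the 5 mm next to the red cells can yield nearly double the protein per area. Then I would discard that band and extract the stretch from 5 to 20 mm. But these samples were collected as liquid and mixed, so an aliquot has no position along a strip. I will thaw and remix each tube, pipette 5 µL, and read concentrations from the calibration curve with my usual controls.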